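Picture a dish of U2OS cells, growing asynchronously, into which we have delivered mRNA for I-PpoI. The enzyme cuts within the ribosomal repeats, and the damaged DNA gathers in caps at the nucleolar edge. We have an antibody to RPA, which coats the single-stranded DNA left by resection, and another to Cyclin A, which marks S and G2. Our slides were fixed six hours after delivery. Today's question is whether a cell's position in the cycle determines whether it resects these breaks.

You will be tempted to start counting. But ask what happened during those six hours. Over the first two, nearly all the substantial nucleolar RPA belongs to S/G2 cells. Around the fourth, G1 cells begin to acquire it. Arrive at the sixth and you see a weakened difference, or none, however many slides you count.

So the decision that matters most is when to fix. Take samples at zero, one, two, four and six hours, and answer the question at one to two. Only one coverslip to spare? Spend it on two hours. Most nucleoli have made their caps by then.

Now, could an early G1 cell lack RPA just because it was never cut? Certainly, so show comparable γH2AX in both groups, and ideally stain the enzyme as well. What counts as positive? Let cells given a catalytically inactive enzyme set that line. Where do you look? Look both within the nucleolus and at its border, since foci can come before caps, and caps themselves prove nothing about resection.

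Then do the arithmetic. Among damaged Cyclin A-positive cells, find the fraction with RPA. Do likewise for damaged Cyclin A-negative cells, which are mostly G1, and draw both fractions against time. To establish that this is resection, deplete CtIP or inhibit MRE11, which should reduce it, and look for RPA2 phosphorylated on serines 4 and 8.

A gap that opens early and closes later means that prompt resection depends on stage, while G1 resection follows prolonged exposure. Why might that be? Perhaps each repaired site gets cut again, making the damage persistent. Perhaps G1 is just slow. This experiment cannot choose between them.

Finally, these hours rest on limited imaging in human cells, and cancer cells like ours may show less late G1 signal. If you change the line or delivery method, compare at the first time when both groups are damaged and S/G2 RPA clears background.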